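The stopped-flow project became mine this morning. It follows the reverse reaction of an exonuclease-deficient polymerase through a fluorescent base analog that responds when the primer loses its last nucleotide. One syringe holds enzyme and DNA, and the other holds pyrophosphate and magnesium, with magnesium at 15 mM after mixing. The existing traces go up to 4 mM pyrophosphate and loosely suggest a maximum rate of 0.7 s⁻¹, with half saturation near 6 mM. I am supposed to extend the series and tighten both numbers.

What catches my eye is that second syringe, where magnesium and pyrophosphate (PPi) sit together for minutes at twice their final concentrations. Mg-PPi precipitates above roughly 5 mM, so even the old 4 mM point is suspect. Simply loading more would give me solids and a false plateau. Fresh mixtures last about 30 seconds, though, so the two should first meet in the mixer.

1. I will load PPi with magnesium-free enzyme–DNA and put Mg²⁺ in the other syringe. I need to confirm that PPi does not bind without metal, and that both loading orders agree at low PPi.
2. I will plan with k = kmax[PPi]/(Kd,app + [PPi]) and go to 12 mM, about twice the estimated Kd,app. That predicts 0.47 s⁻¹, so five half-lives take under eight seconds.
3. I will time turbidity in enzyme-free shots, since scattering could corrupt my signal. I will fit only the earlier data and flush promptly.
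4. I will verify what the fluorescence reports by quenching parallel reactions with a radiolabeled terminal nucleotide. Those get 20 µM matching unlabeled dNTP with the Mg²⁺ to block label reincorporation and further shortening.
5. I will fit single exponentials and put the unscaled rates on the hyperbola. It is tempting to correct for metal occupancy with 12 mM PPi against 15 mM Mg²⁺. But if chemistry is much faster than nucleotide release, slowing it moderately changes little, and my correction could be wrong severalfold.
6. I will treat late stalling as possible precipitation. If early rates fall at high PPi, I will repeat with more Mg²⁺, since chemistry might be limiting here.

These checks matter because the approach rests on one enzyme, buffer and temperature. My constants will remain apparent until I fit forward and reverse data globally with translocation included.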